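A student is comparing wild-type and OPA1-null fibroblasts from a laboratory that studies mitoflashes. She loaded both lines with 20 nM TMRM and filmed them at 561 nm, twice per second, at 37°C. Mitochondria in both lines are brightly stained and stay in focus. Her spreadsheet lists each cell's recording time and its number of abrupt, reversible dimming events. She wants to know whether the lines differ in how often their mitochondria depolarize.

The usual approach divides event counts by recording time, and its flaw is that the reporter may respond to only some events. Suppose a cell depolarizes D times per minute for T minutes, and a fraction p of those events is visible. The expected count is N = D × T × p, so N/T estimates D × p.

This matters when the events counted are SypHer flashes. Those are pH responses to depolarization, and OPA1 loss can bring p close to zero without changing D. One must then record TMRM concurrently and measure both factors.

Her counts, however, come from TMRM, which reports potential itself. A depolarization enters her spreadsheet whether or not matrix pH responds. With clear signals in both lines, p is near one for resolvable events, leaving D ≈ N/T.

She should therefore calculate N/T for each cell, counting synchronous regions once and retaining zeros, and compare genotypes across independent experiments. Reports on these events vary between laboratories, and no threshold is universal, so she should check hers against each line's baseline noise.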